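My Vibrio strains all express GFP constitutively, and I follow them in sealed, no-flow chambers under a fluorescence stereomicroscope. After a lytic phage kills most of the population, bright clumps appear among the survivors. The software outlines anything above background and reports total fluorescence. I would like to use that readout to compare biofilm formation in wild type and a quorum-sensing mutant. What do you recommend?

Calibrate your outlines on a GFP-labeled matrix-null strain infected in identical chambers, and exclude the kind of object it forms. Constitutive GFP reports cells regardless of matrix, and after lysis, matrix-deficient strains can form large aggregates that wild type lacks. Counting these could erase your mutant's defect. If the null's aggregates are bigger than mature wild-type colonies, apply one maximum area to every chamber, so that the null scores near zero. Otherwise, label the matrix. The evidence is narrow, so let this control establish the need, and confirm the ranking by staining.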